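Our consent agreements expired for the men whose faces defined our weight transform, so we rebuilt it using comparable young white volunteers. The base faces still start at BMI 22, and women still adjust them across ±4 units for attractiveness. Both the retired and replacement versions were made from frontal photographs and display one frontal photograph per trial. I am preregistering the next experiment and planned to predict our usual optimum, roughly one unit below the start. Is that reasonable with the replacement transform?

That is a reasonable prediction. The time to distrust an old optimum is when you move to a different kind of stimulus. Showing 3D heads from the front and in half-profile together can raise the chosen BMI by around one and a half units relative to frontal photographs, which would cancel the slimming you expect.

You say that both versions are built from and displayed as frontal photographs, so your earlier data are the right anchor. Replacing the men behind a photographic transform with comparable volunteers tends to move the optimum by only a small fraction of a unit. Evidence on that is limited, but your new estimate will give you a direct check.

Go ahead and register an expected optimum of about 21. Make sure the slider is scaled with the new prototypes' own BMI gap: new shape = original + (desired BMI change / prototype BMI gap) × (high prototype − low prototype). Then average each woman's settings, test those averages against 22, and report the mean with its confidence interval.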